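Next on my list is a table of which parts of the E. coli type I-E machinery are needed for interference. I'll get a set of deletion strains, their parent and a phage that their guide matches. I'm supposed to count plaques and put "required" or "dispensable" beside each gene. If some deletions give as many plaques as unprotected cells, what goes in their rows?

Most people would write "required" straight away. But a cas6e deletion with a processing-independent guide can give no plaque protection and still cut target-plasmid transformation about tenfold, so I'll treat the other unprotected deletions as unresolved too.

I'll supply that kind of guide, induce mutants and parent, and separately electroporate empty vector, protospacer-and-PAM target and a single-mutation escape plasmid. Over at least three repeats, I'll compare colonies per microgram within each strain, expecting the parent to drop roughly 100-fold. Target-only drops get "not essential", while no drop beside a working parent gets "interference undetectable under these conditions".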